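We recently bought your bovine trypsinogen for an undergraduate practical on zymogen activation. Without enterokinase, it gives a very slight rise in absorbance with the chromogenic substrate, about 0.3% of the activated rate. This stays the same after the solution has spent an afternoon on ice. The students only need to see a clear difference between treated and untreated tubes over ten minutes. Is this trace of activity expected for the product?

Yes, a trace of activity like this is normal for bovine trypsinogen. Preparations from pancreas usually contain a little active trypsin, and the zymogen itself has very weak intrinsic activity. The unchanged rate after an afternoon on ice shows that your stock is not appreciably activating itself. With a difference of over 300-fold, your students should see strong colour in the treated tube while the untreated one stays practically colourless over ten minutes.

Your current preparation is fine for the class, made fresh that day and kept on ice. If you want to prepare it further ahead, dissolve it in 1 mM HCl and freeze single-use aliquots, since the low pH suppresses autoactivation. Have students set up the untreated tube first and use fresh tips, because enterokinase carryover is the easiest way to spoil the control.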